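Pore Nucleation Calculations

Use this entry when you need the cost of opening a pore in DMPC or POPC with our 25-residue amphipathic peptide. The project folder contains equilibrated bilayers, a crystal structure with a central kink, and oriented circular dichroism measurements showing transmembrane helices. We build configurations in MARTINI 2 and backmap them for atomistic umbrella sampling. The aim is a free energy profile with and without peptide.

1. Override the crystal assignment and mark every residue as helical. This choice matters most. A turn at the kink lacks helical dihedral restraints, so peptides can lodge in the pore as U shapes for microseconds. Backmapping preserves them, potentially adding tens of kJ/mol. Natural bending remains possible in the unrestrained atomistic peptide. Retain a hinge only with evidence of sharp bending inside pores.

2. Track ξ, the smoothed fraction of slices occupied by water or phosphates in a membrane-spanning cylinder. Set slices to 0.2 nm for MARTINI and 0.1 nm for atomistic runs. Adjust their number until flat, bare bilayers give about 0.2, so the scales correspond.

3. Adsorb peptides onto one leaflet, pull to 0.7 over 50 ns with 30,000 kJ/mol, and hold for 5 µs. Entry is slow, particularly in thick or cholesterol-rich bilayers. If none lines the defect, start again with a target 0.025 higher.

4. Move to 1 in steps near 0.1, allowing 500 ns each for the lining to adjust.

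5. Save windows every 0.05 through 0.7, then every 0.025 to resolve opening. Equilibrate each for 500 ns before backmapping, while relaxation is cheap.

6. Run about 50 ns per atomistic window, with 5,000 kJ/mol through 0.7 and 10,000 above. Discard 10 ns for initial relaxation and combine the rest by weighted histograms.

7. Prepare three replicas from scratch to measure scatter, plus a bare membrane for reference.

8. Tally spanning and U-shaped peptides before and after conversion. Confirm steady tilts and flattening of the profile where lining begins. Trapped peptides also give unchanging profiles, so apparent convergence is insufficient.

9. If affordable, check your system with a hinged preparation and report it separately. Outcomes across labs are mixed, and the helical default has only qualitative experimental support, so the lower value is not automatically correct.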